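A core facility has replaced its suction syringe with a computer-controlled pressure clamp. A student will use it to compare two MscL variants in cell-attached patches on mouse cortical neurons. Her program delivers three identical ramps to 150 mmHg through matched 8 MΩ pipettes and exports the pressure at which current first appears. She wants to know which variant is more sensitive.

**1. Why might perfectly reproducible ramps miss a real difference?**

The patch itself changes with repeated suction, probably as cytoskeletal support weakens. Early ramps often produce partial responses, small bursts with similar thresholds across variants. The difference emerges in full responses, which are larger, quieter and end sharply on release. Three ramps may stop before these develop.

**2. How should she change the program and analysis?**

She should pilot about ten cycles with recovery between them, then fix the rate, rest and cycle limit. Blind to variant and pressure, she should classify the sweeps and exclude those that do not regain baseline. She then averages onset pressures by class within each patch and compares full thresholds across cells. Partial thresholds, cycles to conversion and the unconverted fraction are reported separately.

**3. How can she tell that the later responses are meaningful?**

Full thresholds should level off over cycles and agree with excised patches, while reporter-only cells should lack comparable currents. These checks matter because the supporting evidence is limited and rests on manual suction.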